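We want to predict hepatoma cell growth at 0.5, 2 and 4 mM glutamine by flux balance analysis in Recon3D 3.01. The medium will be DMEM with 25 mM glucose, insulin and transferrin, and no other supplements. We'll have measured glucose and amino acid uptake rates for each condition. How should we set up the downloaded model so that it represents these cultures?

People usually worry about turning concentrations into uptake limits, but your measured rates spare you that. The harder matter is that your cells must build an entire class of biomass components that their medium doesn't contain. Models often represent such a class with stand-in molecules, and a solver can only make a stand-in if some reaction links it to real chemistry. When an artificial source feeds it by default, a missing link goes unnoticed.

In your case the class is lipids, and the stand-ins are the acyl groups Rtotal, Rtotal2 and Rtotal3. With default sinks, the model draws them from triglyceride that isn't in your flasks, along with carbon and energy that could distort the glutamine response. With sinks closed, it predicts zero growth at all three concentrations.

This release makes real fatty acyl-CoAs but has no way of converting them to the generic ones, so you need to supply that connection. Close sinks, demands and all uptake except medium components and oxygen, leaving secretion bounds at their defaults. Then add these cytosolic reactions:

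stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Rtotal-CoA ↔ Rtotal2-CoA

Rtotal-CoA ↔ Rtotal3-CoA

Confirm with temporary demands that all four donors can be produced, remembering that the octadecadienoyl isomer can't be linoleate in this medium. Check that phospholipids and biomass now form, and that neither ATP nor carbon appears when all uptake is shut. Then apply your three sets of rates.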